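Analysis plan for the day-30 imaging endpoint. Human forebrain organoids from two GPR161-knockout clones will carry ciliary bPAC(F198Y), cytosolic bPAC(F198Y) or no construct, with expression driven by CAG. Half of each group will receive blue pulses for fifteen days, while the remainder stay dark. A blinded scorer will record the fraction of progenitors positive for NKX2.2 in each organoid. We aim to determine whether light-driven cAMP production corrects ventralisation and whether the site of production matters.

Both illuminated bPAC groups will be analysed as active treatments, because extended cAMP elevation is expected to reduce ventral fate from either site. Using the cytosolic group as a negative control could therefore conceal a real rescue.

For each construct, we will calculate the dark ventral fraction minus the illuminated fraction, with construct-free organoids checking for effects of light alone. Location will be tested by the construct-by-light interaction and its confidence interval. Prior evidence on relative potency is slight, so we will report both magnitudes and will not interpret a nonsignificant interaction as equivalence.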